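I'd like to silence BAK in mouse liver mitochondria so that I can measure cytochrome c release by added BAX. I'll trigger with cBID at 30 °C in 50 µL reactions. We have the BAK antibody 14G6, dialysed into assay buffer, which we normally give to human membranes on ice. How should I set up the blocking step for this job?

You needn't fear that storage additives will damage the mitochondria, since your antibody is dialysed.

Look instead at the change of target. Conditions that serve one member of a family may lie well outside another's useful range, making a real interaction seem negligible. Simulators see this when a charge adjustment that describes magnesium adequately makes calcium appear to bind too weakly.

For you, the customary setting is ice. Mouse BAK takes up 14G6 more slowly than human BAK does, possibly because a loop hinders access. Much would remain unblocked when cBID arrived, and you would credit its release to BAX, or decide that the antibody is useless in mice.

Pre-incubate at assay temperature before adding either BAX or cBID. Start with 5 µg antibody per reaction for 30 minutes at 30 °C, with warmed, unactivated controls. Check binding by native gel shift, and test cBID without added BAX. If release persists there, prolong the warm incubation until binding plateaus, then increase the antibody before judging whether it blocks mouse BAK well enough.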